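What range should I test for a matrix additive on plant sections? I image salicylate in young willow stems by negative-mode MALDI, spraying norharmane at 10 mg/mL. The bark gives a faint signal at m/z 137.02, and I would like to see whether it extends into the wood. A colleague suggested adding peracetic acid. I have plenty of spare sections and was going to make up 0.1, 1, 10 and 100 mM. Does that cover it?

Test 2, 3.5, 5 and 7 mM against plain matrix, and look at the crystals each leaves on the stem. Your tenfold series skips the likely useful region near 5 mM. On animal tissue, 1 mM barely helps, while 10 mM gives less signal than leaving the additive out.

Before spraying, dry equal drops of 1 mM salicylate onto matching regions of adjacent sections, in triplicate. Treat bark and wood separately, and keep unspotted areas to show the willow's own contribution. For each mixture, calculate gain as the mean spot intensity at m/z 137.02 divided by that under plain matrix.

Then view the coating by polarized light or electron microscopy. Strong signal tends to accompany small, uniform crystals, and too much additive coarsens them. Judge this on the section itself, as the surrounding slide can mislead you. Keep a mixture that coats evenly and improves signal by more than the variation among spots, taking the weaker of any two equals.

Support for this range is limited and does not cover plants. If your best result lies at either end, extend the series in similarly small steps.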